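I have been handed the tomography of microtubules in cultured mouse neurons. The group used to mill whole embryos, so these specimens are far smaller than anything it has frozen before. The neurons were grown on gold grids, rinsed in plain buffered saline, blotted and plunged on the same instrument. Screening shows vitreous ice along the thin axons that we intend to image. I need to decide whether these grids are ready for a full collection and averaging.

My first thought is whether an embryo dose of cryoprotectant came along with the equipment. That matters when specimens shrink, because the surplus costs contrast while passing every ice check. Isolated eight-cell mouse blastomeres, for instance, need 2.33% each of DMSO and ethylene glycol, about a third of the whole-embryo amount.

These neurons were frozen in plain saline, however, so I have nothing to titrate down. The axons are already vitreous, which gives me no reason to add any either. I will choose thin stretches, collect tilt series and average as usual.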